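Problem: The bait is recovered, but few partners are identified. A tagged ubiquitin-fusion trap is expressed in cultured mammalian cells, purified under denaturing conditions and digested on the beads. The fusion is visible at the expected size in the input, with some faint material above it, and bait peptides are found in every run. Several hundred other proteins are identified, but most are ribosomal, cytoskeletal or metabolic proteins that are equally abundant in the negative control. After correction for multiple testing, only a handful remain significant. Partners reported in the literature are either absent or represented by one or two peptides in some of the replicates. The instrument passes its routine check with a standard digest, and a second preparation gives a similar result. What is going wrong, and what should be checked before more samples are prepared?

Most likely, too few conjugates form or survive, so you are purifying mainly free fusion and background. Check these in order, blotting any saved input, flow-through and beads:

- Conjugation may be poor. The upper material should be clearly stronger than with a ΔGG control. If not, confirm that ubiquitin ends in a free diglycine, and check residue 48 before trying a longer linker.
- Conjugates may be lost. If the fused ubiquitin retains lysine 48, remake trap and control with K48R. Some baits otherwise lose nearly all hits, probably because K48 chains send conjugates to the proteasome. Compare your lysate with cells lysed directly in hot SDS. If that helps, denature immediately and add 20 mM chloroacetamide. Also test four hours of 10 µM MG132.
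- Purification may be weak. If conjugates remain unbound, check the buffer's compatibility with the resin. If they bind, use fewer beads and harsher washes.

Scale up only once a known partner appears by blot specifically with the active trap.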